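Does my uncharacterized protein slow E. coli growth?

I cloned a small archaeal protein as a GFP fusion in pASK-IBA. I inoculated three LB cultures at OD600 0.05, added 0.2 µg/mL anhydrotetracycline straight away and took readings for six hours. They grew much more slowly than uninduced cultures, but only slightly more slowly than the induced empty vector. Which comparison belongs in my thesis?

Best answer: Neither comparison settles it. Immediate induction can inhibit cells through the empty vector alone, so your first comparison may overstate the protein's effect and your second may bury it. Induce at OD600 0.5 instead, when the vector is more likely to be unaffected and real growth arrest is still visible.

Use the same starting density and at least three independent cultures of each plasmid. When a flask reaches 0.5, treat half with your current dose and half with solvent. Take readings every 30 minutes for four hours, diluting as needed.

At the two-hour point, find D = log2(OD / OD at induction), then ΔD = D(induced) − D(uninduced). Your thesis should compare ΔD between the fusion and the vector, with a lower fusion value indicating inhibition.

This timing rests on limited evidence, so show that your empty-vector curves overlap, and lower the dose or wait longer if they do not. If the fusion inhibits growth, check for filaments and repeat with a small tag, since GFP is bulky.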